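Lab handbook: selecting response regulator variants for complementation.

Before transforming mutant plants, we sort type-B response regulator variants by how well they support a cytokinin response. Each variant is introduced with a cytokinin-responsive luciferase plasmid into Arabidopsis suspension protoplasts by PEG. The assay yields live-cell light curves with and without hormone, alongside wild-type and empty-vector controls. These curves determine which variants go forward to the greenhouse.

1. **Transfect and measure on the same day.** Overnight expression raises background, probably through luciferase buildup, and can make a regulated variant seem hormone-independent. Native transcripts still respond, so qPCR schedules are no guide.
2. Equalize DNA with empty vector, because plasmid load affects output.
3. After 6 hours at about 25°C, plate at least four wells per condition with 200 µM D-luciferin. Read every 5 minutes for an hour to establish that paired wells agree.
4. At 7 hours, add mock or 1 µM trans-zeatin. Resume promptly, since peaks can arrive within 1 to 2 hours, and record for up to 10.
5. Compare variants with wild type using both the treated-to-mock ratio and the difference of post-treatment curve areas, since regulators can also alter background.
6. Repeat bright, poorly induced overnight runs with less rest. Baseline division cannot repair them.
7. For a new culture or reporter, test 4, 6 and 8 hours against overnight, favouring separation over noise. Our default has only one culture behind it.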